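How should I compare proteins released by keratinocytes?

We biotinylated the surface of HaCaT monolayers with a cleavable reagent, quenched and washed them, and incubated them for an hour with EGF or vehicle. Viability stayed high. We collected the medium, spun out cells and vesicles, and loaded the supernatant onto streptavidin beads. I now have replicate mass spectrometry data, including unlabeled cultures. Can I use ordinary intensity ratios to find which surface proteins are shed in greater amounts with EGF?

Most people would start with EGF-to-vehicle ratios, and that is right for your samples.

The same labeling chemistry needs more care when the question is endocytosis. There, cells are stripped with MesNa and lysed, and any surface biotin that survived is captured along with the internalized pool. Labs get mixed results from stripping, so anyone doing that should check a never-warmed, stripped control and, if necessary, mask the remainder with free streptavidin before lysis.

Your beads, however, received only cleared medium. Proteins still attached to cells stayed in the dish or went into the pellet, and nothing in your interpretation depends on removing their label. Adding a strip or a block after collection would change nothing in your sample, while doing so before the incubation would cost you the signal.

Keep the proteins that are clearly enriched over your unlabeled cultures. Scale to cell number, calculate log ratios across replicates, and control the false discovery rate. Then confirm the hits you care most about by blotting medium from a fresh experiment.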